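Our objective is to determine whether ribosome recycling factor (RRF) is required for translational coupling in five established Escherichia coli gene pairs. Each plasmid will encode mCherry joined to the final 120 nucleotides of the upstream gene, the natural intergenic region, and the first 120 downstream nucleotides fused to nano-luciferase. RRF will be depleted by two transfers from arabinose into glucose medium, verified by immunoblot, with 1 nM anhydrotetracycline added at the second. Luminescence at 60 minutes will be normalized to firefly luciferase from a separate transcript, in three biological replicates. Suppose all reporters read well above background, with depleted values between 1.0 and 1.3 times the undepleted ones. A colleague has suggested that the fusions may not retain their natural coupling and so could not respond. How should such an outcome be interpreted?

If this result were falsely negative despite a good immunoblot and strong signals, your colleague has identified a step that those checks cannot see. A downstream gene initiating independently would be bright and indifferent to RRF. However, coupling generally depends on local features: the spacing of the stop and start codons, the Shine-Dalgarno sequence, and nearby RNA structure that upstream ribosomes unfold. Your constructs retain the natural junction and about four ribosome footprints of native sequence on each side, with ribosomes arriving in frame from mCherry. One pair might depend on a more distant structure, but explaining the whole result this way requires all five established pairs to have lost coupling, which is unlikely.

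The other route to a false negative is luciferase made before RRF ran low, since nano-luciferase is stable and an endpoint blot would not reveal when it accumulated. That early protein would have to dominate the signal to hide a severalfold loss. Because you induce only at the second transfer, with depletion already under way, most of it should be made under low RRF. Firefly normalization also accounts approximately for the general decline in translation. Modest differences in how the two luciferases respond could produce a 30% shift, but are unlikely to cancel a large defect so closely at five different junctions.

I would interpret the outcome as evidence that normal RRF levels are not required for coupling at these five junctions. A requirement predicts a clear fall in downstream output, and values of 1.0 to 1.3 show none, while the small increases are too slight to establish enhanced reinitiation. An early stop codon in mCherry would document the degree of coupling in each construct and answer your colleague directly, but I would expect it to support this reading.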